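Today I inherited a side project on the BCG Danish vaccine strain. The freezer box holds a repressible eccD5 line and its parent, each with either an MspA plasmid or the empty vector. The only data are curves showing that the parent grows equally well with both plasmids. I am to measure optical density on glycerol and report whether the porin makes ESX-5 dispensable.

Ordinarily I would use 7H9, perhaps without copper, but its zinc alone can inhibit a porin-carrying knockdown and disguise rescue. The parent's curves cannot reassure me, since the conditional line may be sensitive even unrepressed. I will mix the base myself, leaving out copper, zinc and iron, and compare all strains within it, with and without repression. If growth is weak, 40 mg/L ferric ammonium citrate goes back first, because iron should be tolerated. This is known from only one M. tuberculosis strain, so I will also test each metal separately at its 7H9 concentration.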